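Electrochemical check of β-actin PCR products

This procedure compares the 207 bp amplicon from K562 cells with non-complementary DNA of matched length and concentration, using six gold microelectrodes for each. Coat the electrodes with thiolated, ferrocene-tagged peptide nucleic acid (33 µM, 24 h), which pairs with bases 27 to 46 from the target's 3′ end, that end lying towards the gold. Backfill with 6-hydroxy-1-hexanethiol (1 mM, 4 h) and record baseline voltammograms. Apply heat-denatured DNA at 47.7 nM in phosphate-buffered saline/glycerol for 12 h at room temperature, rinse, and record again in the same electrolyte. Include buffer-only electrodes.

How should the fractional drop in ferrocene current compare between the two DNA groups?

I start with the target strand as it leaves the heating step, when it can either find a probe or rejoin its partner. At 47.7 nM in saline, much of it will reanneal within roughly minutes to tens of minutes, so the useful exposure is shorter than 12 hours. Still, each microlitre holds about 3 × 10¹⁰ copies, a microelectrode needs very few of them, and diffusion to it is efficient. Captured strands are held tightly by PNA. With prompt application, I expect reannealing to reduce the response without erasing it.

Next, the strand has to fit at the surface. Binding at bases 27 to 46 leaves 26 bases on the gold side and 161 facing the solution. Could the inner overhang block pairing? It would be about 9 nm long as a rigid duplex, but single-stranded DNA bends over a nanometre or two and can turn aside, while the hydroxyhexanethiol limits sticking to gold. That penalty may lower occupancy, but it is small beside the stability of a 20-base PNA–DNA duplex.

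Rinsing then removes most unpaired DNA and leaves the hybrids. These stiffen the probe and restrict the ferrocene's approach to the gold, lowering its current. Any probe loss during incubation should be similar in both groups and appear on the buffer-only electrodes.

I therefore expect a clearly larger fractional drop with the β-actin amplicon, while non-complementary DNA should give a small drop close to that of buffer alone. The exact size depends on probe coverage and occupancy.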